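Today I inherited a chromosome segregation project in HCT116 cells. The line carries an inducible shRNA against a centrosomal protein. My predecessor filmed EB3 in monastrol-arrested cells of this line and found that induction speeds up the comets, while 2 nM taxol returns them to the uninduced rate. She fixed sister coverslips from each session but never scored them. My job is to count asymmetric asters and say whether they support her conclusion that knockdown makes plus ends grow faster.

Before I start counting, I should be clear about when this readout goes wrong. The trouble comes when someone has an unfamiliar protein, sees taxol-reversible asymmetry, and deduces from that alone that a restraint on growth has been lifted. Cells that lack an assembly-promoting protein can look just the same.

That deduction is not needed in this project. Her movies already give plus-end speeds in this line, during the same arrest, with and without taxol. I can treat the coverslips as ordinary corroboration.

So I will mask the labels, apply one asymmetry criterion throughout, and calculate asymmetric monoasters divided by all monoasters scored. I will do that for uninduced and induced cells, each with and without taxol, keeping sessions separate. If induction raises the fraction and taxol lowers it, I will report that as consistent with the measured acceleration. I see no reason to purify protein for this question.

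Different groups have had mixed experiences of how well shape follows speed, so I will check the match here as I add my counts to her table.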